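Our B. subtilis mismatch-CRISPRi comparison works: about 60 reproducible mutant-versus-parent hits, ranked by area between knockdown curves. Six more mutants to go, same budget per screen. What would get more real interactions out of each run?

My best bet is to spend fewer reads on uninformative guides. Use your existing data to build a smaller library that evenly spans each gene's fitness range, concentrating on where the parent curve starts to fall. Add weaker guides for genes that collapse immediately, and keep a strong guide or two for suppressors, plus a few hundred non-targeting controls.

Before ordering anything, rescore the current screen. Area between curves can miss very sensitive genes, where only the weakest guides separate the strains. Also compare fitted fitness at zero predicted strength (or the weakest covered), without forcing curves through zero. Keep hits from either score, checking that several weak guides support each addition. Expect little gain if weak guides are harmless in both strains. Test for horizontal shifts too, weighting guides by their precision. Set thresholds across all scores using parent-versus-parent comparisons, and check a few new hits with individual strains.

Then downsample your reads to a half and a quarter. If the hits hold, trade depth for another biological replicate or a sample at about five doublings, which separates guides that have bottomed out by the end. That is also the best option if a new library is unaffordable.

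Run the mutants in batches sharing a parent grown alongside, keeping at least 500 to 1,000 cells per guide at every transfer. Once all seven are done, compare each with the others to separate specific interactions from general responses to slow growth, bearing in mind that related mutants may share real hits.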